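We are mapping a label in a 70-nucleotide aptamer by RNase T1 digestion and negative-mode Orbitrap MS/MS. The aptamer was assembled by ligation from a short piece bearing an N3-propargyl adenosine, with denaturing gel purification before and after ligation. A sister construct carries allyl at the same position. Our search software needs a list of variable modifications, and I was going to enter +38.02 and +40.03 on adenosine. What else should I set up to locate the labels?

The most important addition is +28.03 on adenosine. N3-propargyladenosine reads +38.02 when freshly made, but over a denaturing gel purification it hydrolyses to a ring-opened formamide and continues, by formyl loss, to an aminoimidazole. Your present search could miss the labelled fragment entirely.

For an alkyl increment Δ, enter Δ, Δ + 18.01 and Δ − 9.98. Using unrounded masses, that gives +38.02, +56.03 and +28.03 for propargyl, with the last expected to dominate. Allyl needs +40.03, +58.04 and +30.05, because it converts only partly, as methyl does. Review any automatic dimethylation or formylation calls at the target site, since both are nominally +28.

Run unmodified RNA and the short piece before and after purification as controls. A doubly charged labelled fragment should fall by about 5 m/z units. The pathway was inferred in short RNAs, so let the spectra settle which forms your ligated construct contains.

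Finally, check for a gel shift after copper-catalysed coupling to biotin azide, which the +28 product still undergoes. If you follow up with nucleoside analysis, extract positive-mode m/z 296.13, because the product can go unnoticed at 260 nm.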